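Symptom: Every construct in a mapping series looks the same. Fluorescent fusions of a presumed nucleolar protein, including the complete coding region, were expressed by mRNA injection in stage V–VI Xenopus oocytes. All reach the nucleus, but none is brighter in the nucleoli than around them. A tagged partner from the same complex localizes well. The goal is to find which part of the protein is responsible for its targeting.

Likely cause: Oocytes test whether new protein can enter nucleoli that are already assembled. A true resident can fail, probably because endogenous copies fill its sites and seldom leave. A successful partner does not exclude this. Gar1 and Nhp2 accumulate in oocyte nucleoli, whereas Dkc1 and Nop10 from the same complex do not detectably do so. The most useful change is to try the same full-length construct in embryos.

1. Set the truncations aside. Loss of targeting cannot be scored until the full-length fusion accumulates.

2. Confirm that the fusion is intact, and ask whether it belongs to a stable, early-assembling core. If so, pilot both systems. For Dkc1, go straight to embryos. Include Gar1 or fibrillarin as a positive control.

3. Inject embryos with 100–500 pg at the one- or two-cell stage. Image about a day later, after gastrulation. These are starting values, so titrate to the lowest clearly visible dose.

4. Give oocytes about 1 ng and wait one to three days. Higher doses are unlikely to overcome occupied sites. Isolate nuclei under oil. If nucleoplasmic glow hides the nucleoli, isolate others in oocyte Ringer's solution and let soluble protein escape for 20 minutes.

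5. Using unwashed nuclei only, subtract background and divide nucleolar by nucleoplasmic intensity. Values near or below one mean no enrichment.

6. Continue in whichever system enriches the full-length protein, remembering that endogenous protein can mask a deletion's effect. If neither does and the controls work, revisit the tag and the protein's presumed location.

7. Mutate partner-binding sites separately from disordered regions, making sure deletions spare those sites.

8. To check that a mutant can still enter the compartment, fuse its red-tagged version to an anti-GFP nanobody and look for recruitment by GFP-fibrillarin.

Limits: The evidence for the oocyte failures is sparse and qualitative, and exchange rates have not been measured. Of the two subunits that fail, only Dkc1 is known to accumulate in embryos, so rely on your pilot for other proteins.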